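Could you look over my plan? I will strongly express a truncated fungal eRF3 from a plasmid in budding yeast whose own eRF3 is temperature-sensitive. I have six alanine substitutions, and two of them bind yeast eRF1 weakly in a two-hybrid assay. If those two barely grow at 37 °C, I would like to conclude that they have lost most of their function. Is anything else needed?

You need a second host. A weak binder can grow poorly in temperature-sensitive yeast yet grow well once the resident protein is depleted. The inactivated protein may still compete for eRF1, or your mutant may itself be heat-sensitive. The evidence is thin and results differ between labs, so test your own constructs.

1. Replace the chromosomal eRF3 promoter with a tet-OFF promoter, and score transformants on selective plates containing 7.5 μg/ml doxycycline.
2. Confirm by blot that yeast eRF3 is gone under those conditions.
3. Spot the mutants, wild type, empty vector and a partly defective normal binder in both hosts at 37 °C. Plate the depletion host at 30 °C too.

If your construct assembles with the resident eRF3, include the good growers, because the resident copy of a self-assembling protein can hide defects.

Report a mutant that recovers only at 30 °C as heat-sensitive. Where the hosts differ at 37 °C, use the depletion score. Conclude that function is largely lost only if growth stays poor throughout.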